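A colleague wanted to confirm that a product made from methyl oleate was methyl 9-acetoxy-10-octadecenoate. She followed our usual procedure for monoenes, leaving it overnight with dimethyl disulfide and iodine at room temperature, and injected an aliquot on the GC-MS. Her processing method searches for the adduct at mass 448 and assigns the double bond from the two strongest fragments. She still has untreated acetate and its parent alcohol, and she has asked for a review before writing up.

The search targets the wrong product. An allylic acetate barely reacts in one day, and given longer it mostly replaces acetate with a methylthio group while retaining a double bond. Sulfur lands at either end of the allylic unit, probably through a cation, so one pure ester yields two thioethers. She should proceed as follows.

1. Continue the reaction to four days. Expect roughly 60% mono(methylthio) alkenes, mainly trans, with tris(methylthio) products still only about a quarter.
2. Search first for mass 342, which is 12 below the starting ester.
3. Calculate the groups flanking carbons 9 to 11, which weigh 157 and 99. Adding 86 predicts m/z 243 for one thioether and 185 for the other.
4. Read spectra across each peak, and label overlapping isomers as mixtures. A small, earlier peak with a matching spectrum probably contains cis forms.
5. Find the tris products at mass 436. Adding 60 to each flanking group predicts m/z 217 and 159. Stereoisomers may give several peaks.
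6. Check the thioethers by proton NMR in CDCl3. Look for olefinic signals near 5.17 and 5.40 ppm with 15 Hz coupling, the sulfur-bearing methine near 2.99, and S-methyl near 1.97.
7. Hydrogenate untreated material over Adams' catalyst before any hydrolysis, acetylate and methylate as needed, and locate the oxygen by alpha cleavage. The sulfur products define only the three-carbon unit, but oxygen at carbon 9 would fix the double bond between carbons 10 and 11.

Her free alcohol offers a cross-check, since one day should give about 60% normal bis(methylthio) adduct. She must keep that sample out of acetonitrile/HCl, which destroys the adduct and leaves mostly thioethers.

These yields are approximate and have a narrow basis in trans model compounds. She should recheck them with a standard if she alters time, temperature or iodine loading.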